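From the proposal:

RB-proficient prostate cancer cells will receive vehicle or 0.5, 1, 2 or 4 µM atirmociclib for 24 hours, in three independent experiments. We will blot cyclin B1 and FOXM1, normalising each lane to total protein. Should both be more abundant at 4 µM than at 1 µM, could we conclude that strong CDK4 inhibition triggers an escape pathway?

Reviewer's comment:

Uneven loading is the usual objection, and your normalisation covers it. The weak point is that everything the compound does is being assigned to its advertised target. Whenever a reagent also alters a second contributor to the outcome, the two effects arrive as one number. Honey researchers meet this with catalase, which removes peroxide but also blunts another antibacterial ingredient, inflating peroxide's apparent share.

Your second contributor is the position at which cells stop. Both proteins are plentiful in G2/M, so you could announce escape in cells that aren't dividing at all.

That conclusion would therefore not follow. A partial rebound at a few micromolar can occur with atirmociclib, probably because it inhibits additional CDKs, although the responsible kinase is unidentified. Base your predicted curve on its family-wide inhibition constants, and add DNA-content analysis, growth measurements and an RB-deficient line at matching doses. Renewed growth would suggest escape or lost drug exposure. Continued inhibition with more G2/M cells, and activity without RB, would point to additional targets.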